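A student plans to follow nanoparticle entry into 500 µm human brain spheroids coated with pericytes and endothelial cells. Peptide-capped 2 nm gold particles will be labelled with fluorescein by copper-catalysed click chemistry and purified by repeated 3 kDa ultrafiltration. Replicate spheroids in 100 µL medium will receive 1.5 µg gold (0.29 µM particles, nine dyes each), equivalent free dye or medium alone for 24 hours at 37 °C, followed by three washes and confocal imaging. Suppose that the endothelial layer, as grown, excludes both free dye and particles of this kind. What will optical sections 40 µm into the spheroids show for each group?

A confocal microscope collects fluorescence from a thin plane. In a sphere 500 µm across, a plane 40 µm from the surface cuts a disc roughly 270 µm wide. The edge of that disc passes through the endothelial and pericyte coat, while its centre lies in the tissue beneath. Label attached to the coat therefore appears as a ring, and label that has crossed appears within the disc. This depth is shallow enough for useful imaging, and the three washes remove most unbound label.

The barrier is assumed to exclude both probes as grown, but could 24 hours of exposure damage it and let them in? That would require a dose high enough to kill the surface cells or open their junctions. Here, 1.5 µg of gold in 100 µL is 15 µg/mL, a modest exposure for peptide-capped gold. The dye concentration is 9 × 0.29 µM, or about 2.6 µM, well within the range at which fluorescein is used as a harmless tracer. Repeated ultrafiltration removes soluble copper and other small reagents from the click reaction, and the particles are then diluted into medium. Nothing in these conditions gives good reason to expect barrier damage, so exclusion should persist.

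**All three groups should show a dark interior at 40 µm.** Spheroids given medium alone will show only weak autofluorescence, which sets the background. Those given free dye will look much the same, with at most a faint edge of residual dye. Those given particles will also have background-level fluorescence inside, although they may show a thin or speckled green rim where particles have bound to or been taken up by the outer cells. Such a rim marks particles held at the barrier and does not indicate passage into the underlying tissue.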